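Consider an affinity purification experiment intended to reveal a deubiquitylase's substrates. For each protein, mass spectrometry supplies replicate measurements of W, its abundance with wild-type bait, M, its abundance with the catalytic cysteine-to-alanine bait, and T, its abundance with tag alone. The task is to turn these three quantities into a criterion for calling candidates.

These measurements come from proteins that first bind and then survive washing. T records nonspecific sticking. W adds partners of the active enzyme, including substrates that remain associated long enough to be collected. M adds partners of an enzyme that cannot cut.

Expecting M to exceed W considers only release. Yet a substrate must get on before it can stay on, and cells contain plentiful free ubiquitin, which the mutant may hold in the substrate's way. M then sinks towards T while W stays high. Hence a low M cannot disqualify a protein, and the criterion follows.

1. Accept proteins with W/T of at least 2 at a 5% false discovery rate, whatever M is. These cutoffs are conventional starting values.
2. Add those passing the same test for M/T, since successful traps catch fleeting partners.
3. Label each with log2[(M/mutant bait)/(W/wild-type bait)], recording consistent absence from M as "wild type only".

Such losses are sparsely documented and their mechanism is inferred. Favour the wild-type-only class if blotting reveals strong mutant-specific free ubiquitin, and assay deubiquitylation before calling anything a substrate.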